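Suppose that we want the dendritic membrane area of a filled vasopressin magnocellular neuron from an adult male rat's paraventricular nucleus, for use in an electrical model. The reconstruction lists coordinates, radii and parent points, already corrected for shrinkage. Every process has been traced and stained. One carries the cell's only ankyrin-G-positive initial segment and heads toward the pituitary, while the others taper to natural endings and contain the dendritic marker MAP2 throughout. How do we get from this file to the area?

The first step is to decide which segments belong in the sum. Removing one axon and treating the remainder as dendrite can go wrong in this cell type when the remaining processes are unexamined, since several may be axon-like. Here, tracing and staining have identified all of them. There is one axon and the rest are dendrites, so the ordinary division applies.

The formula follows from the way the file is made.

1. A tracer places points along the center of a process and records a radius at each. Every point and its parent therefore bound a short segment. Discard the segments belonging to the soma and to the axon with its branches.

2. The ends of a retained segment differ in position by Δx, Δy and Δz, so its length is L = √(Δx² + Δy² + Δz²). The coordinates are already corrected and need no further scaling.

3. Let the radius change linearly from r₁ to r₂ between the points. The segment is then a truncated cone, with slant height s = √(L² + (r₁ − r₂)²).

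4. Its membrane area is the mean circumference multiplied by the slant height, giving a = π(r₁ + r₂)s. The end faces are omitted because they are cuts through cytoplasm. When the radii are equal, this reduces to the cylinder formula, 2πrL.

5. Each point has only one parent, so adding over all retained point-parent pairs counts each segment once, even at forks. Total dendritic area is A = Σa, and total dendritic length is ΣL.

6. With measurements in micrometers, A is in square micrometers. The conventional specific capacitance of 1 μF/cm² equals 0.01 pF/μm², so dendritic capacitance in picofarads is 0.01 × A.

Sum over everything outside the soma and the single axonal tree, and enter that area as the model's dendritic membrane.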